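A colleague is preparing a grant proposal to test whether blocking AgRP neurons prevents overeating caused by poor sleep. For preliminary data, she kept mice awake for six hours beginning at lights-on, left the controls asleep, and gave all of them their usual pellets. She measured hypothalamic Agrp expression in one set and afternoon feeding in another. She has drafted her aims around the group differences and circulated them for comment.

Weigh the mice first, against their own baselines at the same hour, and measure intake during deprivation. Such mice can lose roughly 5% of their weight despite free pellets, so the proposal may rest on ordinary hunger. Check this locally, since findings conflict and intake can stay flat or more than double.

Should weight fall, pair-feeding alone will miss the deficit. Include a fasted group that can sleep, or supplement the deprived mice. Should intake rise, equalize it or remove everyone's food, remembering that mice eating more can still run short. Then revisit the aims.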